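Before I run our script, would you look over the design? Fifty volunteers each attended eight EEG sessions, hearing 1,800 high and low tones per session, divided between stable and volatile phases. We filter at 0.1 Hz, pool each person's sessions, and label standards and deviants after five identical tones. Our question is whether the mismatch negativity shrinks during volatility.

Oddball sequences yield eligible trials only when a long enough run occurs, giving roughly 50–60 per tone type and phase in one session. With so few, noise can hide a phase difference, and requiring just two predecessors helps. Your eight sessions, however, supply 400 or more per cell before cleaning, bringing measurement error down to about a third.

Keep your five-tone criterion. Confirm the counts after artefact rejection, calculate each person's deviant-minus-standard amplitude in each phase, and report the paired difference with its confidence interval.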